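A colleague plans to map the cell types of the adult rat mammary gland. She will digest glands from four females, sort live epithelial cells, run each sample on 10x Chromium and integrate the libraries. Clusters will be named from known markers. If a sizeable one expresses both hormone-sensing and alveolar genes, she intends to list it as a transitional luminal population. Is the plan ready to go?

The naming step needs more work. In adult mouse mammary droplet data, some clusters like this bear the signatures of doublets, two cells under one barcode, even after sorting and in numbers well above the loading prediction. How far that extends to rats isn't established, so she should test her cluster before labeling it.

Have her cluster each rat separately, before integration, and seek four findings together:

- Transcript and gene counts are elevated.
- The cluster has no markers of its own. Cell cycle scoring protects dividing cells, which are RNA-rich but express Mki67.
- DoubletFinder calls concentrate there. Workable settings are a 20% expected rate, pN = 0.25 and pK chosen per sample.
- Its mean profile matches the average of the two parents' mean normalized profiles. A correlation of at least 0.99 is a working criterion. She should also compare each parent alone, since relatives correlate highly anyway.

Only clusters meeting all four come out, reported as putative doublets. She should then merge, repeat at 10%, and assign names after that pass.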